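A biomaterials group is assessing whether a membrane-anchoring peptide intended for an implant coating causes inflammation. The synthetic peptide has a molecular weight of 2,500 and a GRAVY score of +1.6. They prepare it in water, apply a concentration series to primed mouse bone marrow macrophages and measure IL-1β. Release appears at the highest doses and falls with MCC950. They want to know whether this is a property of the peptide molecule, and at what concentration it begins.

Each reading arises from cells meeting whatever dissolved, together with whatever did not. If a fraction f dissolves at nominal concentration C, then fC is in solution and (1 − f)C is solid. A strongly positive GRAVY warns that f may be small in water.

Two consequences follow. A response requiring dissolved concentration T appears only at C = T/f, which understates potency. Meanwhile, phagocytosed solid can drive NLRP3, so MCC950 sensitivity cannot be credited to the dissolved molecule.

Separating these effects requires pushing f towards one. Take the powder up directly in undiluted DMSO. For 1 mM, the volume in µL is 1,000,000 × net mg ÷ molecular weight, here 400 µL per mg. Dilute to 0.1–10 µM with a matched, tolerated 1% DMSO, and follow IL-1β and LDH for three hours, sampling closely up to 1 µM.

Confirm that 200× microscopy shows no microparticles, then reassess MCC950 on the rising curve, with nigericin as the positive control. Dependence that vanishes with the particles implicates them.

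Support comes from candidalysin in one human cell line and is inconsistent across laboratories, so establish dose and pathway afresh by testing both preparations in these mouse cells.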